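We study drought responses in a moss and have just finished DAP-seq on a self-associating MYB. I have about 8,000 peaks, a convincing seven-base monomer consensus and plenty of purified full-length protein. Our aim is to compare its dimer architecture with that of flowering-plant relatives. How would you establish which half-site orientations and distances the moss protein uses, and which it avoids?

Most people would search for two copies of the consensus and tally each orientation and gap. Do that against a background with the same monomer abundance, but distrust low counts where the halves overlap, touch or lie one base apart. There, one half can lose its resemblance to the consensus, so an apparently avoided arrangement could be the favorite. Permitting one mismatch probably won't reveal it.

Use your spare protein for high-throughput SELEX with long random inserts, since your peaks sample long motifs too sparsely. Turn each enriched seed and its single-mismatch neighbors into a matrix covering both halves, with no requirement that either look like the monomer.

Scan your peaks and shuffled copies, beginning at p = 0.00001, and take the ratio of hits. For any enriched matrix with an unexpected half, substitute that half's informative bases and repeat. You want most hits to vanish; otherwise, the standard half may be responsible. Verify dimer binding by gel shift with a single-site control.

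Evidence for such sites is narrow, so test the moss protein and each relative separately before claiming an evolutionary gain or loss.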